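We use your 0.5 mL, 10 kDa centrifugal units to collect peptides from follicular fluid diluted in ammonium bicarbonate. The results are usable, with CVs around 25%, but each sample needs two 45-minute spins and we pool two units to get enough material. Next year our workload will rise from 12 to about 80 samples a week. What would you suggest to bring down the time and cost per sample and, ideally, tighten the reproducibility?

At 80 samples a week, I'd move to a 96-well format and compare two routes:

- My first choice for cost is precipitation. Add two volumes of cold acetonitrile with 1% formic acid, spin, evaporate the solvent and desalt on a plate. It frees protein-bound peptides but loses some larger ones.
- A 10 kDa filter plate is better for continuity with existing data. It processes everything together, though spins remain slow and wells may hold less.

If you keep the units, clarify the fluid first and try 20% acetonitrile in the diluent, after checking compatibility. You could also replace the bicarbonate with 6 M urea plus 0.1% trifluoroacetic acid, since urea alone may leave peptides bound. That's a wound fluid recipe, so check peptide counts in yours. Better recovery may make one unit enough.

Add labelled standards before processing, and test six replicates of one pool per method against your current prep. Switch before next year's samples start, because the peptide profile will change.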